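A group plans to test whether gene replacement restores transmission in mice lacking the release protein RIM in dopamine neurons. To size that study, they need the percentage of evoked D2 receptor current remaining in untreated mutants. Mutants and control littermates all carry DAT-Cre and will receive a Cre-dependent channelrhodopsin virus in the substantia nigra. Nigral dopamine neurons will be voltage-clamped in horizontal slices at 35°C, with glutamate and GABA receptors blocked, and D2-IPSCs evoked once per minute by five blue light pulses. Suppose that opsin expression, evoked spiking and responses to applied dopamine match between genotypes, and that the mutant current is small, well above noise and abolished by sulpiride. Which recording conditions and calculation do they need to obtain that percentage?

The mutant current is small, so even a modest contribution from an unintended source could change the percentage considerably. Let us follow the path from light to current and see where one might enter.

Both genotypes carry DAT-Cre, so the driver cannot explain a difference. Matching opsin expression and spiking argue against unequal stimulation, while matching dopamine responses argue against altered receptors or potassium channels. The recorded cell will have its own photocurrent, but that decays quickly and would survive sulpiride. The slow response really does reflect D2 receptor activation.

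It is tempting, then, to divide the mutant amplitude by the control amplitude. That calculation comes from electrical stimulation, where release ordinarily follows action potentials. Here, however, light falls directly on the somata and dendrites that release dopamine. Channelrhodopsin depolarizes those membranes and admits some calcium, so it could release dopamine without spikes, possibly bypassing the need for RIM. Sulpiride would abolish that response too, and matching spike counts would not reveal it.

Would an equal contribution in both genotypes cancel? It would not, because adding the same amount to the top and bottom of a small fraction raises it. But would that contribution be an error in the quantity they want? They need the evoked D2 current that untreated mutants produce in the assay that will later judge treatment. Any dopamine that light releases from the mutant neurons belongs in that baseline, however the calcium entered. Release without spikes is only a possibility, and separating it out would answer a mechanistic question they have not asked.

The source that would really mislead them is transmitter from cells that still have RIM. An electrode could recruit such neighbouring axons. Here, the same Cre driver controls both the deletion and the opsin, so light drives the population that lacks the protein, and blocking glutamate and GABA receptors limits indirect recruitment. There is no evident spared input to subtract.

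They should use the stated conditions, with identical light pulses and holding potential in both genotypes and no additional drug. Average several slow IPSC peaks per cell, average cells within each mouse, and take one hundred times the mutant mean divided by the control mean. Variation between mice supplies the confidence interval and informs the sample size. I am confident this is the right planning figure.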